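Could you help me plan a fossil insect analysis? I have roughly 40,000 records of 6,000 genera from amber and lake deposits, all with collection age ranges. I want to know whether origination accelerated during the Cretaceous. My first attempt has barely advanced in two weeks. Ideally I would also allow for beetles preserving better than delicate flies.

Switch to Gibbs sampling in PyRate, but resist adding -mG, the option for Gamma-distributed preservation among lineages. That pairing can mix poorly, so each run appears finished while preservation rates differ widely between runs. The evidence comes from marine genera, and the risk for insects is unknown. You cannot correct the error afterwards.

Keep records from either side of the Cretaceous and build ten replicates, giving each collection one random age. Select a model with -PPmodeltest, put any shifts at stage boundaries and use -pP 1.5 0. Begin with 10 million iterations, discard 10%, and continue until all effective sample sizes pass 200.

Then plot all ten preservation curves together. If they diverge, run independent chains on identical ages, where continued disagreement indicates nonconvergence. Also confirm on a subset that Gibbs matches Metropolis-Hastings, as it should without -mG.

For sharper origination rates, export mean times with -ginput, start LiteRate at 200 million iterations, and pool converged replicates after burn-in.

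Acknowledge that this ignores your beetle-fly contrast. Explore that using -mG with Metropolis-Hastings on smaller subsets.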